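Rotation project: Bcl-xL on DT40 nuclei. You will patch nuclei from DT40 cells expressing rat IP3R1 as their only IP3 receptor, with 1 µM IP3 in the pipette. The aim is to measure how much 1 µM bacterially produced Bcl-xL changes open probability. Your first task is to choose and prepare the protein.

Most people would delete the anchor, as works for purified Bcl-2. Bcl-xL treated that way folds well but shows no inhibition at your dose.

1. Express residues 1–233, because the complete protein does inhibit.
2. Measure intact mass, because routine gels and N-terminal tags miss tails clipped in bacteria.
3. Confirm protection of liposomes against Bax, to establish membrane activity independently.
4. Give any truncated comparator higher doses before calling it inactive, since its channel effect there is unknown.
5. Take your reported measurement from validated full-length protein against vehicle.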